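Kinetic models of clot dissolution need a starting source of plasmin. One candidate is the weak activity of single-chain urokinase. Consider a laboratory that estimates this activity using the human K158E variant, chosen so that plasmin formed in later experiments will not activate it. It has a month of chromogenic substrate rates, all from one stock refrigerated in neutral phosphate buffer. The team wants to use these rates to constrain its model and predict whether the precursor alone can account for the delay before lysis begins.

Prepare new protein and place it in 10 mM benzamidine as soon as purification and dialysis are finished, using phosphate-buffered saline at pH 7.4. The substitution protects against plasmin, but urokinase itself appears to cleave after Glu158 and expose the normal activating N terminus. A month of unprotected refrigeration can produce active enzyme at the percent level, while intrinsic activity is a few tenths of a percent at most. A model built on the existing rates could credit the precursor with that enzyme's work and predict too short a delay.

On each working day, take one aliquot and do any concentrating while the inhibitor is still present. Exchange it into inhibitor-free buffer by size exclusion, since residual benzamidine biases rates downward. Begin the assay immediately, with 100 nM protein and 50 µM S-2444 at 37 °C, beside a blank and a two-chain standard. Do not save the excess.

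The column leaves full-length two-chain enzyme in the sample, so run gels at each session. Fragments near 36 and 24 kDa after reduction reveal activation. Fragments near 38 and 20 kDa without reduction reflect cutting at Lys135/Lys136, which does not itself activate.

Express the blank-corrected rate v as an apparent active fraction:

f = v / [kcat × E × S / (KM + S)]

E and S are the total enzyme and substrate concentrations. Use the standard's constants, which should be near 8.5 per second and 44 µM.

The case for mutant activation rests on limited evidence, and month-long protection has not been established. Plot f against stock age, beginning with fresh material, and replace any batch that drifts upward beyond replicate error, even if its gels are clean. To test for foreign proteases, keep an identically purified catalytic serine-to-alanine mutant beside some K158E, both without inhibitor. Cleavage of the inactive mutant points to contamination.

Only then constrain the model. If fresh protein matches the blank, explore values from zero to the detection limit. Peptide rates do not directly give the rate of plasminogen activation, so measure that parameter with protein handled in the same way.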